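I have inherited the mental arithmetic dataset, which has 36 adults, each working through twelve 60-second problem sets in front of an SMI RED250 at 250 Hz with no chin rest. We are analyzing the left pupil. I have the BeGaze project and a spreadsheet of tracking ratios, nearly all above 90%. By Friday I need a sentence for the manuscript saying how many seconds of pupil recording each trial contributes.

My first thought is that 90% of 60 seconds guarantees 54, but that depends on what counts as lost. SMI's ratio does not penalize samples labeled as blinks, and its blink detection apparently has no maximum duration. If someone slumped out of range for twenty seconds, that could pass as one blink. Even a trial rated 98% could lack over a third of its left pupil data.

So I need the raw timestamps, diameters and event labels. Before any interpolation, I will count left-eye samples with a positive diameter and no blink label. Dividing by 250 gives measured seconds, and dividing those by 60 gives coverage.

I will also find each trial's longest blink. Real ones last a few hundred milliseconds, so rejecting trials with one over 5,000 ms is a lenient start. Coverage still matters because shorter gaps add up.

The typical size of this error is not established, so I will plot coverage against the ratio to see ours. Friday's sentence will give the median and minimum counted seconds in retained trials, along with the exclusions.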